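A fly neurobiologist would naturally assume that a fixed nerve ending with a normal outline has kept its details. Yet certain clock neurons lose their thin protrusions on fixation, probably because these are poorly stabilised, and counts come out low.

Fixation can also create features. Formaldehyde gathers suspended nerve terminals into clumps, probably through continued crosslinking, making unrelated particles resemble connected cells. In each case, preparation changes which objects are there to be recognised.

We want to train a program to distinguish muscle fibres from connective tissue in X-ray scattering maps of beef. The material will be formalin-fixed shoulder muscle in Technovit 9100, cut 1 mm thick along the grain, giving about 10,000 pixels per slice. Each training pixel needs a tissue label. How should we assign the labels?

Labelling requires signatures that outlast processing, and chemical treatment can delete or displace them. Collagen peaks might vanish like the protrusions, while muscle spacings, like the particle sizes, might mislead. Native criteria would then label real tissue as empty.

The particulars cannot be inferred from toughness, or from ethanol alone, which destroys muscle peaks. Scant evidence indicates that Technovit 9100 can abolish collagen peaks yet retain both muscle peaks at about 1.4 times native q, for reasons unknown.

Identify muscle by fitting two Gaussians plus background, starting at 0.25 and 0.43 nm⁻¹ and refining first on summed sectors perpendicular to the fibres. Label by collagen peaks only if summed axial profiles show a 64–67 nm repeat. Otherwise, take connective tissue labels from an adjacent stained section.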